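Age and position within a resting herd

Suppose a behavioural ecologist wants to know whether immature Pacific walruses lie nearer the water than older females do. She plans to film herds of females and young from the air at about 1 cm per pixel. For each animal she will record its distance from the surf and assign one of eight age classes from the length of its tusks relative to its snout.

Each age should come from a search of the footage. Follow the animal through many frames, select the frontal or side view closest to perpendicular, and divide tusk length by snout size in that frame. Stopping at the first acceptable image misses a better one about half the time. Around a third of the classes assigned that way change on an equally good or better image, with animals first scored at 4–15 years tending to move upward.

Next, combine the classes into 0–2, 3–5 and 6+ years. Fine distinctions among juveniles are lost, but disagreement falls to about one in twenty. The middle group remains vulnerable, as approximately three in ten of its single-still members move to 6+, though this proportion is only a rough guide. Some true ages will be missed on any frame, because ratios at 4–5 and 6–9 years overlap by about half.

To learn whether less work would suffice, select about 40 animals. In blind, shuffled order, measure each first acceptable frame twice and an independently selected best frame once. Differences between frames no larger than those between repeats justify one acceptable still. Larger, symmetric differences call for averaging several good frames or pooling. Consistently higher best-frame ratios call for searching every animal's footage.

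Why should a sharp picture make a walrus look young? The probable answer is tilt. A tusk pointing partly toward or away from the camera appears shorter while staying in focus, and a shorter tusk reads as a younger animal. The same pattern could, however, arise from measurement noise combined with a preference for frames in which tusks look long.

The practical choice is the same under either explanation. The ecologist should age animals from their most perpendicular views and compare distance from the water among the three broad groups.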